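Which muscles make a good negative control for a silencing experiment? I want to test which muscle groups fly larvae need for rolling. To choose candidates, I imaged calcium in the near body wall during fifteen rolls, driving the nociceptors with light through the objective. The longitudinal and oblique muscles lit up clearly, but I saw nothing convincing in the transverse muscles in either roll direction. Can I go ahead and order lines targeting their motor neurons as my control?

Hold off, because you have probably sampled mostly half the cycle. Larvae roll toward their nociceptive input, so stimulating through the lens shows the near muscles contracting into the bend roughly 80% of the time, in either direction. Transverse muscles may instead brighten near the stretched side, in relaxing views. The evidence for that is thin, so look for yourself. Sort your movies by phase, then add relaxing views by activating the downstream Goro command neurons, which can show both phases. Until then, call these muscles undetected during contraction, and do not assume they are dispensable.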